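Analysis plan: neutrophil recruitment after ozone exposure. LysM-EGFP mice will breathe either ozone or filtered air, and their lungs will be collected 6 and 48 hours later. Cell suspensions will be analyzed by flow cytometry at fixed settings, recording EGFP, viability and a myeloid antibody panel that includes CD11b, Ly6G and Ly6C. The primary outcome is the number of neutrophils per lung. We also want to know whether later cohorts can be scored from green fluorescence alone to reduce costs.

Surface markers will define CD11b-positive neutrophils (Ly6G-positive, Ly6C-intermediate) and monocytes (Ly6G-negative, Ly6C-high). We will overlay their EGFP histograms and calculate the ratio of their medians for every mouse. A brightness gate will be accepted only for exposures and times at which these populations separate. Otherwise, EGFP-only counts will be reported as myelomonocytic cells.

Separation in air controls is insufficient, because inflammation can alter reporter expression. In established splenic Listeria infection, the severalfold resting difference gives way to largely overlapping peaks. That evidence is limited and may not extend to lung.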